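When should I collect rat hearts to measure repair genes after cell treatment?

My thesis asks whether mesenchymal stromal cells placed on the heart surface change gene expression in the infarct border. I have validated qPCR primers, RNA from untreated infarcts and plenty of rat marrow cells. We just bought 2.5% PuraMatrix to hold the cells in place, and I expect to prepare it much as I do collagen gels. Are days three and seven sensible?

Most people would first bring the acidic peptide to pH 7 with NaOH, just as they do collagen. Your time points are reasonable, but that step could leave you measuring hearts that received few living cells.

Base turns PuraMatrix into compact lumps, and cell death rises within ten minutes of mixing. The tempting repair is to sonicate the lumps. Cells then survive and the material grips a slide, yet hardly any remains on a beating heart an hour later. Unchanged gene expression would tell you little about what the cells can do.

Skip neutralization altogether. The cells cope with an hour at the mixture's pH of 4–5, and letting the peptide finish assembling in place is probably what keeps it there. What you do need to control is concentration. Stay at 0.8–1.0%, because dilute coats hold poorly and viability suffers from 1.2% upward.

For one heart at 0.9%, first sonicate the plain stock so that it pipettes easily. Multiply the final volume by the desired concentration and divide by the stock concentration: 80 µL × 0.9 ÷ 2.5 is about 29 µL. Top that up with 11 µL of 36% sucrose, which gives about 10% sucrose and causes no gelling. Separately, resuspend a million cells in 40 µL of Hanks' balanced salt solution. Expose the heart, gently blend the two, and drip the mixture across the infarct and border. The salt sets it slowly, so you have at least twenty minutes to pipette.

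Validate delivery before collecting any RNA. Run several concentrations against saline with a dead-cell stain at 10 and 60 minutes. Hold 20 µL on a vertical slide for five minutes and abandon formulations that run. Above all, look for labeled cells on hearts after an hour in a closed chest. That only establishes early delivery, so check donor cell persistence on days three and seven too.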